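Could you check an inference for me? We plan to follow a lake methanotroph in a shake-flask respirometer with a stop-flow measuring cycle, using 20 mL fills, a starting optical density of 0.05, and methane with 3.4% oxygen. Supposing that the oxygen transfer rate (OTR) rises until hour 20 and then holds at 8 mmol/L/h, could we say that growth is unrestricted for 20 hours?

Your inference needs supply to stay adequate until the moment it is capped, but you are drawing on a dilute stock with interrupted replenishment. As use increases, such a stock thins and delivers less readily, so the consumer can be held back long before its rate stops rising.

In your flasks, that stock is headspace oxygen, and hour 20 would overstate the unrestricted period, perhaps by six hours or more.

Oxygen-poor feed gives a long, rounded approach to the plateau, unlike the corner seen in air. Declining headspace oxygen probably contributes, though the size of the delay is uncertain for a new isolate. Plot ln(OTR) against time, and report the end of its linear stretch as the end of unrestricted growth. Include 5 and 10 mL fills too: if transfer is the restriction, they should stay linear longer and level off higher.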